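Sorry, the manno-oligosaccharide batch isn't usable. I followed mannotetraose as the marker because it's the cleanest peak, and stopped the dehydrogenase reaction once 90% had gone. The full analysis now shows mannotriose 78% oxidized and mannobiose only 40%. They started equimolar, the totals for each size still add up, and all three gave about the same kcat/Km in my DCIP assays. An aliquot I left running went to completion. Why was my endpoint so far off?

Most likely the enzyme prefers the longer sugars when they compete, so your marker ran out first. A carbohydrate dehydrogenase can show similar kcat/Km values, and even similar time courses, on separate sugars yet take the longer chains first in a mixture. The logs of your remaining fractions give a preference of about 4.5:3:1 for tetraose, triose and biose, and your intact totals argue against hydrolysis.

The cause of this behavior is uncertain, and it isn't a rule for every enzyme. Tighter tetraose binding alone wouldn't do it if the efficiencies were really equal. To confirm it for yours, run each sugar alone and the equimolar mixture under batch conditions, with the same enzyme per reducing end, and measure every sugar and acid at four or five time points. If the bias also appears with separate sugars, check your DCIP fits and stocks, since too few points below Km or a wrong concentration can hide a difference. The preference may also shift with your batch pH, temperature or acceptor. Either way, set your endpoint from the mixture.

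Next time, follow mannobiose and confirm all three before stopping. At 90% mannobiose conversion, the others should be over 99% oxidized. If you need all three at 90%, oxidize them separately and blend.

The batch is probably recoverable, since your aliquot went to completion. Remove or neutralize any quench, add fresh enzyme and acceptor to a small portion, and finish the rest if that works.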